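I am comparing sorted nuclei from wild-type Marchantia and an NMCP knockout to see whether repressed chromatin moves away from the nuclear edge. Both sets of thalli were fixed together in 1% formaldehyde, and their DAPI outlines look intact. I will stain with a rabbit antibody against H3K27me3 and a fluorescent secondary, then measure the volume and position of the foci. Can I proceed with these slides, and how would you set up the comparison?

Yes, go ahead with the slides fixed at 1%. Routine fixation can eliminate signal in this mutant when the readout is DNA FISH, which requires a probe to pair with denatured DNA. You are detecting a histone mark with antibodies and have no hybridization step. Protein immunostaining works at 1% in these nuclei, so that concern gives you no reason to reduce the fixative.

Block and stain both genotypes in one session with the same antibody dilutions, including a slide without primary antibody for each. Counterstain with DAPI and collect stacks with identical settings that avoid saturation.

Choose intact nuclei in the DAPI channel with the genotype concealed. Segment the foci by one rule, then measure their volumes and distances to the nuclear boundary. Keep diffusely stained nuclei in the analysis by also measuring the share of fluorescence in an outer shell holding a fixed fraction of nuclear volume. Record nuclear size and shape, since these affect raw distances, and repeat with independently grown plants before drawing a conclusion.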